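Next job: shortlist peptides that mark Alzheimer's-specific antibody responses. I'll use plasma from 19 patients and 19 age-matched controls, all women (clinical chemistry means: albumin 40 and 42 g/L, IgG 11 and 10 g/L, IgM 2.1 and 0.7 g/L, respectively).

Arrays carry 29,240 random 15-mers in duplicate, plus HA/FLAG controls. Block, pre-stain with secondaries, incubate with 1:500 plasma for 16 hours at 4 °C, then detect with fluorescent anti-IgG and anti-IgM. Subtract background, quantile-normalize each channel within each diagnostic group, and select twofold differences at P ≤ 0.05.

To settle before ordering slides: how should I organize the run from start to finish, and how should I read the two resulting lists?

The first thing I notice is that patients have three times as much IgM, while IgG and albumin are similar. At a fixed 1:500 dilution, their slides receive about 4.2 µg/mL IgM against 1.4. IgM is multivalent and often polyreactive, and a long, cold incubation favours its weak binding to random peptides. Unsaturated spots could therefore be up to roughly threefold brighter without any difference in specificity, which exceeds the twofold cutoff.

Would normalization remove that? Quantile normalization within each diagnosis preserves the difference between groups and tightens the spread within them, making the P values look even better. Local background subtraction won't remove binding to the peptides themselves.

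I also wonder about the secondaries. An anti-IgG that recognizes light chains would detect IgM and carry the excess into the IgG channel. Pre-staining wouldn't reveal that, but cross-adsorbed, heavy-chain-specific reagents should make it minor. The 10% difference in total IgG is too small to generate twofold hits.

I would first inspect individual IgM values, in case a few women with paraproteins drive the mean. Then I would run IgG at 1:500 and IgM on separate arrays at equal IgM concentration, balancing diagnoses across slide lots and days. Block, pre-stain and scan, exclude secondary-binding spots, incubate, detect, and add the HA/FLAG control stain last. Check raw distributions, normalize each channel across all 38 samples together, and control the false discovery rate. If separate arrays are unaffordable, joint normalization with total IgM as a covariate is a weaker fallback.

As planned, I expect a long, patient-skewed IgM list that mainly reflects total IgM, and I would not call it Alzheimer's-specific. The IgG list is more credible, though still provisional given 29,240 tests. I would shortlist only peptides that survive the revised analysis, then confirm them in independent, immunoglobulin-matched patients and controls.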